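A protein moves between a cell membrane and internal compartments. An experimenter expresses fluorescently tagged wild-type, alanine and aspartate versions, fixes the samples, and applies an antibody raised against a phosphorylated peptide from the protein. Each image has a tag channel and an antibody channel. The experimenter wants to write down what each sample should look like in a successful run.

A hasty scoring key would demand stained wild-type membranes and blank mutants, and could fail a good run on both counts.

Consider how the images arise. The tag counts every molecule, while the antibody counts only those carrying its epitope. Let phosphorylation occur at rate k per membrane molecule, and let modified molecules leave or lose their phosphate at combined rate r. At steady state, the phosphorylated membrane fraction is k/(k + r). When r greatly exceeds k, even a bright membrane is unstained. The departed molecules may become visible only when trapped.

Aspartate cannot be removed by phosphatases. If the antibody accepts it, every mimic molecule carries an epitope wherever it resides.

Therefore, first blot wild-type, phosphatase-treated, alanine and aspartate proteins, because many antibodies ignore mimics. Then stain with and without a suitable trafficking block, scoring membrane and interior separately. Accept runs where a recognized mimic follows its tag, treated wild type gains tag-associated internal signal, and treated alanine and knockout samples do not. Set cutoffs across independent runs. Stably phosphorylated proteins may simply match their tags.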